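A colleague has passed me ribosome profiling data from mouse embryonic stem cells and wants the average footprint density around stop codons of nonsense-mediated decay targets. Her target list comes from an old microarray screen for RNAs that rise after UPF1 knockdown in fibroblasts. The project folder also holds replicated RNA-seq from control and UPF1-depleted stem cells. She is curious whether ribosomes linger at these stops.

Rising without UPF1 is what put these RNAs on the list, so I should see whether each does that in our cells. Otherwise, a few abundant nontargets could create the entire stop-codon peak. I'll compute (knockdown + 1)/(control + 1) from normalised coverage, require about a sustained doubling, and try adjacent thresholds. Thinly covered RNAs stay unresolved. Then I'll graph footprints for everything, for verified targets and for the rest. Her answer comes from the verified targets. A peak found mostly in the rest cannot be called a target property.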